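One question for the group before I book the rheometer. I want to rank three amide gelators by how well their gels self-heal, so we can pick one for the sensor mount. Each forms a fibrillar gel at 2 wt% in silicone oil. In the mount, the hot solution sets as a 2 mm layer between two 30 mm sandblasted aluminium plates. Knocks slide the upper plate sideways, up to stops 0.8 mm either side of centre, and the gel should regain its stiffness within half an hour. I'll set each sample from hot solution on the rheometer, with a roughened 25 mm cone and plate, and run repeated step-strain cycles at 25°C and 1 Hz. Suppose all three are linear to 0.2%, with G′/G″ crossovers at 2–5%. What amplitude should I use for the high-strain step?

The usual choice would be something like 100%, comfortably beyond the crossover, so that every gel is certain to break. But you are choosing a material for a mount whose travel is limited. A displacement of 0.8 mm across a 2 mm layer is a shear strain of 40%. Travel from stop to stop is 80%, but that is peak to peak, and the rheometer's amplitude is measured from centre.

Could 40% be too gentle to test healing? It is eight to twenty times your crossover strains and far outside the linear range, so all three gels should yield. Would going higher be a harmless margin, then? Not necessarily. Crossover marks the onset of flow, and damage can keep growing beyond it. Moderate strain may mostly separate junctions that reform readily, while larger strain may fragment or align fibres that recover poorly without reheating. Your gelators could differ in that respect, so 100% risks ranking them on damage the stops would prevent.

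I also wondered whether the geometry spoils the comparison. A cone gives nearly uniform strain, as your sliding plates do, so the different diameters don't matter. Setting from hot solution against roughened surfaces resembles the mount and limits slip. A knock may be faster than a 1 Hz cycle, but that is a difference in rate, and exaggerating the displacement would not faithfully reproduce it.

Use 40% for the high-strain step. Keep its duration the same for all three, say 30 seconds, follow it with 30 minutes at 0.1%, and rank them by the fraction of the original G′ regained over repeated cycles. I am confident that this is the right amplitude for the mount you describe.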